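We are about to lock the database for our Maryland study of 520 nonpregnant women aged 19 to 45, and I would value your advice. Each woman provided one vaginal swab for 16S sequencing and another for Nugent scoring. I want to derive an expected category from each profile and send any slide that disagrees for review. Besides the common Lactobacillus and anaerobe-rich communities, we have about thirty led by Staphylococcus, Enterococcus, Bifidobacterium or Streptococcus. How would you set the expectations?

Set them from the smear results typical of each community subtype. Above all, expect 0–3 when Enterococcus or Staphylococcus dominates. A points calculation expects 4–6 because lactobacilli are scarce, so it would flag these communities' most common result as an error.

Begin by harmonizing your taxonomy with VALENCIA's fixed centroids. For sample proportions p and centroid proportions q, compute Σpq / (Σp² + Σq² − Σpq) and assign the top match, examining any that are low or almost tied.

Next, enter low for Lactobacillus types and high for those rich in Gardnerella or BVAB1. Split your remaining group into its IV-C subtypes. Enter low for C2 (Enterococcus) and C4 (Staphylococcus), and leave the others open, because IV-C as a whole gives mixed scores.

Finally, confirm that your readers used 0–3, 4–6 and 7–10, and cross-tabulate their blinded scores by subtype. On discordant slides, count rods and cocci separately before blaming either laboratory. The C2 and C4 expectations rest on few women, so a higher score may well be correct. Never change a score merely to fit its profile.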